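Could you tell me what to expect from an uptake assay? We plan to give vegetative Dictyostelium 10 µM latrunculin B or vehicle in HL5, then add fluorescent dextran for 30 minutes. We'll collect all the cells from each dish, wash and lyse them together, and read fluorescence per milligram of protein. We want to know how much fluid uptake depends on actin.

You should see a large fall. I did stop over one point, which is that a drug meant to close one route into a cell can open another. Dictyostelium responds to this dose with about 25 times as many nanotubes, possibly built on microtubules. That would compromise a control for cell-to-cell transfer, where 50 µM cytochalasin D is the appropriate choice.

Your cells may well make those tubes, but you are pooling them in one lysate. Any dextran passed along a tube leaves one cell and enters another in the same sample, so the total is unchanged. Uptake from the medium is mostly by macropinocytosis, which needs F-actin. Go ahead with latrunculin B, and read the drop from vehicle as actin-dependent uptake.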